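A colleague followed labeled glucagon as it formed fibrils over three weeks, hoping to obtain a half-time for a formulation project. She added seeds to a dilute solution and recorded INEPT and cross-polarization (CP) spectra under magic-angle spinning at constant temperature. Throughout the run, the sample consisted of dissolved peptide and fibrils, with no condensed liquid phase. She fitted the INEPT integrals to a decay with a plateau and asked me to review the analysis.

These signals arise from different kinds of motion. INEPT detects rapidly moving peptide, while CP detects peptide held rigid in fibrils. As molecules join fibrils, the first signal falls and the second grows.

That reading can fail in aging droplets, where the remaining concentrated liquid protein may tumble progressively faster. INEPT can then rise and sharpen despite accumulating solid. Her sample has no such phase. Its free peptide moves through essentially the same dilute buffer all along, so signal per dissolved molecule should remain steady, and her approach is appropriate.

She should keep the fit I(t) = P + A × exp(−kt), where P is the plateau, A is the decaying amplitude, and k is the rate constant. The apparent half-time is ln(2)/k. Growth in CP provides supporting evidence of fibril formation.

Observations on aging samples are not uniform across labs, so she should make the usual check that linewidths are stable and residuals show no trend, allowing roughly 10% variation between sessions. With that done, she can report the half-time without a relaxation correction.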